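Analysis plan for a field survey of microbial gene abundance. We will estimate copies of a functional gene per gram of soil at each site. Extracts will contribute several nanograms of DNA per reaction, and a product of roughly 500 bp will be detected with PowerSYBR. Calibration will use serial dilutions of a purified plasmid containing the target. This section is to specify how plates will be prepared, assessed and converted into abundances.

All reactions will contain non-target carrier DNA at 0.05 ng/µL final, supplied through the master mix. Without it, DNA-poor plasmid standards amplify less efficiently than DNA-rich soil extracts in long-amplicon PowerSYBR assays. The gap compounds over cycles and inflates soil copy estimates. An acceptable standard-curve slope can conceal a difference of about 25 percentage points in per-well efficiency.

1. We will compare both primers with the pUC19 sequence to make sure they do not match the carrier.

2. For every 100 reactions of 20 µL, we will replace 10 µL of water in the master mix with 10 µL of pUC19 at 10 ng/µL, giving 1 ng per well. The final concentration must not exceed 0.1 ng/µL, because higher doses give artifactual efficiencies above 100%.

3. Standards, extracts and no-template blanks will all receive this mix. Carrier lifts DNA-poor wells and barely changes DNA-rich ones, so it largely closes the gap and reduces the overestimate.

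4. We will export fluorescence without baseline subtraction and fit individual curves in LinRegPCR. Agreement will be judged by comparing the per-well efficiencies of standards and extracts, which we expect to be close. If a clear gap persists, we will repeat the plate with standards matched to the extracts in total DNA.

5. We will fit Cq = a + b × log10(copies) to the standards and calculate sample copies as 10^((Cq − a)/b). These values will be multiplied by the dilution factor and by elution volume over template volume, then divided by the dry mass of soil extracted.

6. The report will state the form of the standard, because DNA-rich samples can still read about threefold high against circular plasmid. Linearization is the first thing to try for that remainder, although its effect on it is untested.

Site abundances will be reported from the carrier-containing plates, with the efficiencies of standards and extracts listed alongside them.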